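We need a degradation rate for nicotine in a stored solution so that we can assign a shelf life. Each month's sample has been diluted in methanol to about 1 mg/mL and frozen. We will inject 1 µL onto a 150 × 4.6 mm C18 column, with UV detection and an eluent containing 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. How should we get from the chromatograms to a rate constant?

Most people would integrate one injection per month and regress log concentration on time. That assumes repeatable peaks, so consider how these peaks arise.

Protonated nicotine barely sticks to C18. Its retention, k = (tR − t0)/t0, where tR is retention time and t0 is void time, depends on the chaotropic anion hexafluorophosphate. Your injection is only about 0.07% of a roughly 1.5 mL void volume, but it arrives as a plug of strong solvent without that anion. At 162 g/mol, it also carries about 6 mM of a base that accepts two protons, into just 5 mM counterion. This may upset the local equilibrium, although the mechanism is unsettled. Peaks can distort differently on each run, and a shoulder could be mistaken for degradation.

The remedy is therefore more counterion and a gentler plug.

1. Use 20 mM salt in the aqueous component, keeping 5% acetonitrile and 0.1% formic acid throughout.
2. Prepare samples and standards in mobile phase where possible. If the frozen methanol samples must run at 5 mM, inject 0.5 µL.
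3. Shorten retention, if necessary, with more acetonitrile or a warmer column.
4. Overlay about six injections of the strongest sample in its actual solvent and volume. Compare shoulders, widths, tailing and areas, because the minimum safe salt level is unknown.
5. If shapes vary, compare methanol with mobile phase at equal load, then change volume at constant mass to distinguish solvent effects from overload.
6. Compare UV spectra before assigning any extra peak to a degradant.

Once shapes repeat, calibrate and calculate concentrations. If loss is first order, the slope of ln(concentration) against time is the negative of the rate constant.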